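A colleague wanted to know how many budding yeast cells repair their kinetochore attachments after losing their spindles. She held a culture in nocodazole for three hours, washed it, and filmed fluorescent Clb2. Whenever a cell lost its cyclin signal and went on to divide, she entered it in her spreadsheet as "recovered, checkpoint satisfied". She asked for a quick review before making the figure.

The column needs a different heading, "onset of Clb2 degradation (APC/C activation)", with a note that attachment is unknown and slippage may predominate. Cells still slip past an unsatisfied checkpoint once the drug is gone, and they can divide afterwards. Following an arrest this long, more than half of those that clear Clb2 may start with Mad2 still on kinetochores. To learn her own proportion, she should film Mad2-GFP alongside Clb2-mCherry and count a cell as satisfied only if Mad2 localization is back at G1 levels when Clb2 starts falling.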